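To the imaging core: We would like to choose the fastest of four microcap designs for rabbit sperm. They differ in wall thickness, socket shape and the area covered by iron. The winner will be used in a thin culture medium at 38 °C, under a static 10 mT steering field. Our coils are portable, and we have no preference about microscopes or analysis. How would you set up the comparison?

Thank you for the details. Your designs vary in how they hold the swimmer, as well as in how much fluid they push aside. A self-bending tail can change both its rhythm and its shape with its anchorage, so performance under one kind of hold may be a poor guide to another.

The socket supplies one hold on the head. The iron supplies a second, which appears only in the field. A screen without coils could therefore understate working speeds, and might discard the best cap if the designs benefit unequally.

Our basis is capped bull sperm, where a socket that locks the head mainly raises beat frequency. A static 5–10 mT field leaves frequency as it is, yet can raise speed about 1.6-fold, probably by restraining yaw and changing the waveform. We can't assume those responses for rabbit cells in your caps.

Please bring the coils, so that we can treat steering as a possible contributor to speed. We'll use the high-speed camera at 500 frames per second, taking three-second clips of every design at zero and 10 mT. For each, we'll report path speed, frequency and distance per beat. Include some empty caps so that we can check for magnetic drift, and we'll also switch the field on single swimmers to see whether any gain reverses. We'll then rank the four by their advance along the steering direction at 10 mT.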